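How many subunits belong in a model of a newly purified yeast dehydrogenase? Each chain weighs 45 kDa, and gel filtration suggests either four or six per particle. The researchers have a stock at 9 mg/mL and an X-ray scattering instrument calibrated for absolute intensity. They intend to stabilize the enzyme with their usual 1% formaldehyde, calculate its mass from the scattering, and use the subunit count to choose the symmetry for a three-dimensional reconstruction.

A scattering curve arises as the sum of contributions from all particles in the beam. At zero angle, each contributes in proportion to its mass squared. For independent particles with mass fractions wᵢ, masses Mᵢ and total mass concentration c, this gives

I(0)/c ∝ Σ wᵢMᵢ.

Suppose treatment joins a fraction f of the enzyme into clusters of n particles. It follows that

apparent mass / true mass = 1 + f(n − 1).

Setting f = 0.05 and n = 11 gives 1.5. Clustering just a twentieth of the protein would therefore make a tetramer look like a hexamer, and the reconstruction would inherit the wrong symmetry.

The preparation must keep f near zero. Although 1% formaldehyde suits cells, it can aggregate isolated protein within 10 minutes. The procedure follows from that constraint.

1. Replace it with BS³, an NHS ester that ordinarily preserves the curve at 1-10 mM for as long as an hour. Prepare it fresh in amine-free buffer around pH 7.4.
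2. Scale the dose. Protein molarity in mM is (mg/mL)/kDa, so excess = reagent mM × kDa / (mg/mL). Here, 1 mM supplies 20 molecules per tetramer or 30 per hexamer.
3. Sample a time course centered on 30 minutes, quenching with 20-50 mM Tris at pH 8. Retain untreated enzyme, and select the mildest condition showing adequate linkage on a denaturing gel.
4. Subtract matched backgrounds and superimpose the concentration-normalized curves. Added intensity below roughly 0.5 nm⁻¹ disqualifies a condition, with a q⁻⁴ upturn indicating large, compact clusters.
5. Calculate mass from an accepted curve and divide by 45 kDa. Check the untreated sample for existing larger oligomers, since they enter the same sum.

If formaldehyde is obligatory, substitute 0.1% for 10-20 minutes, a quench of 500 mM Tris at pH 8, and unheated gel samples. Few proteins underpin either recipe, so step 4 must confirm it for this enzyme.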